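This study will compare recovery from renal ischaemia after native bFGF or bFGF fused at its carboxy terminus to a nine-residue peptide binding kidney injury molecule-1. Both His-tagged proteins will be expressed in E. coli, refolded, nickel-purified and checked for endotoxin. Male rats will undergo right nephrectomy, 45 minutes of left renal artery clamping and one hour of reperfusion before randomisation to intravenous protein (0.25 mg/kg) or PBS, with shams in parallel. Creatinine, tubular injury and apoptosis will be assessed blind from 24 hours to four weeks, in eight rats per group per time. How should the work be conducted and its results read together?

The first place protein can be lost is refolding. Nickel resin captures misfolded as well as active bFGF, so equal masses need not be equal active doses, and the peptide could alter folding or receptor binding. However, nine residues at a flexible terminus outside the main binding surfaces are unlikely to cause the severalfold potency change that would seriously confound the comparison. Removing aggregates and comparing fibroblast proliferation curves covers both possibilities. The added mass changes the molar dose by only roughly 5%.

After injection, bFGF leaves plasma within minutes. Much goes to the liver, some binds tissue heparan sulfate, and some is filtered and reaches the proximal tubule, where it can be degraded, pass into urine or meet KIM-1. Both proteins share these routes, so native bFGF controls for ordinary renal uptake. Timing matters more, because KIM-1 takes hours to accumulate and will probably be sparse at injection. Matrix-bound bFGF persists much longer than circulating protein, so later capture is possible, but the targeting advantage may be modest. This limits the mechanistic reading without invalidating the efficacy comparison.

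The study can proceed with activity-matched, similarly low-endotoxin preparations and controlled body temperature during clamping. Satellite animals should provide KIM-1 staining and His-tagged protein levels in perfused kidney, liver and serum shortly after dosing and at about six and 24 hours. PBS against sham establishes the injury, native bFGF against PBS establishes the growth factor's benefit, and fusion against native bFGF tests the peptide's contribution. Lower creatinine with less tubular injury and apoptosis over the first three days would show better protection, while histology is more informative at four weeks, when creatinine may have converged. Superiority accompanied by greater retention in KIM-1-positive tubules would support targeting, whereas a tie would count only against this dose and timing.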